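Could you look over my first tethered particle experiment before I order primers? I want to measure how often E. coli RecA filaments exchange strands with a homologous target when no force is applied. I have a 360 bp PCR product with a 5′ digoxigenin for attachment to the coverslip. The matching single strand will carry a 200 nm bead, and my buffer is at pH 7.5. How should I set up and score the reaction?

The usual choice is to anchor the PCR product directly, but short blunt duplexes barely react in this assay at pH 7.5. Give your target single-stranded ends, which probably ease invasion.

1. Keep the anchored strand at 360 nucleotides, fully complementary to the invader. Use nested primers for a centered 284-nucleotide outgoing strand, exposing 38 nucleotides at each end.
2. Amplify the three strands separately, with a 5′-phosphorylated primer for each unwanted strand, and digest with lambda exonuclease.
3. Gel-purify the strands, anneal the target, and purify again, because bare anchored strands could catch beads without exchange.
4. Put the bead on the invader's 5′ end. Preform filaments with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5.
5. Record for 15 minutes, wash, and divide surviving tethers by encounters longer than 200 ms.

Expect roughly 10–20%, with about two thirds of those matching a full-duplex standard's motion and counting as products. These expectations rest on limited evidence, so run a pilot. Controls lacking RecA, using heterologous DNA or substituting ADP should give a few percent at most.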